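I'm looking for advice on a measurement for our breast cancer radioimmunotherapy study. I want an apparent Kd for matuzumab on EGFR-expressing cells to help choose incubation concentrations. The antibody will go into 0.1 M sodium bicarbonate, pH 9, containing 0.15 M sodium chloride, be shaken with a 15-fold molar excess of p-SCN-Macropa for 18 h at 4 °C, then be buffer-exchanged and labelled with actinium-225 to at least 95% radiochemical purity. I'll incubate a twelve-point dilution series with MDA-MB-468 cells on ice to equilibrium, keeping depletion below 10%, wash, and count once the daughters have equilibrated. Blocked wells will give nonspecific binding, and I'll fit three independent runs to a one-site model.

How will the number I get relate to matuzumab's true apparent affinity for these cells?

The isothiocyanate on p-SCN-Macropa reacts with unprotonated amines, mainly lysine side chains, to form stable thioureas. An IgG has roughly 80–90 lysines, and hydrolysis and incomplete reaction mean that a 15-fold excess usually attaches only a handful of chelators per antibody. Overnight exposure to pH 9 at 4 °C is gentle, and Macropa binds actinium at room temperature, so the antibody needs no heating.

Could those chelators spoil EGFR binding? They would have to land in or beside the binding sites on a large share of molecules, which would take either heavy substitution or an unusually reactive lysine essential for binding. With a few attachments spread over many accessible positions, mostly far from the binding loops, the great majority of arms should remain intact. Nothing in your conditions suggests otherwise. Even if 20% of the labelled antibody were inactive, the fitted Kd would rise only about 1.25-fold, too little to change your choice of concentrations.

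The assay itself is well arranged. Ice suppresses internalisation, low depletion keeps free antibody close to the amount added, blocked wells remove nonspecific binding, and waiting for daughter equilibrium makes counts proportional to bound actinium. On EGFR-rich MDA-MB-468 cells, binding by both arms contributes to the fitted value, but that is equally true of unmodified matuzumab and is part of the apparent affinity you want.

Your number should therefore be close to matuzumab's true apparent Kd on these cells in the cold, probably within roughly twofold, with any small bias tending towards weaker binding. It also directly describes the conjugate you will be using. Use it to set your incubations, taking the Kd for about half occupancy and ten times the Kd for about 90%.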